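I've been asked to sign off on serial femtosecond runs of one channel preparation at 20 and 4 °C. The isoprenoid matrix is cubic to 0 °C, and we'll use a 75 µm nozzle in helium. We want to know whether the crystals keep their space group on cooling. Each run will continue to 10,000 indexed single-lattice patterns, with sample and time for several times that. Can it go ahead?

Frozen lipid would be most people's concern, but we stay four degrees above the phase limit.

What catches my eye is that we're comparing an extruded material at two temperatures. Altered flow can alter how much of it lies in the beam, which confounds anything inferred from counts. Our cold stream may well widen and turn lumpy under the pulses, probably from stiffening, giving perhaps twice the hits, a lower indexed fraction and more indexed frames.

But we infer nothing from those rates. The space group comes from the geometry, symmetry and systematic absences of the diffraction, and extra lipid around a crystal changes none of them. Both sets will contain equal numbers of single-lattice patterns, so a wider stream would merely change when we finish. I'll approve the plan as written, and we'll index, merge and assign symmetry as usual.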